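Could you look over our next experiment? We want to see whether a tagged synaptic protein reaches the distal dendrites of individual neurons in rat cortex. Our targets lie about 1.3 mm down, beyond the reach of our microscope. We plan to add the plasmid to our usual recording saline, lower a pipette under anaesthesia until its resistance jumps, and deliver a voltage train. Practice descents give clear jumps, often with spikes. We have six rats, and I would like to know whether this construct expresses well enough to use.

A quick run could condemn a good construct. Saline-filled pipettes can detect neurons normally yet label none, so blank sections would say little about your plasmid.

Make up an internal solution of 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). Add 50–300 ng/µl plasmid and a fluorescent dye to show blockages, then filter.

Take a 4–12 MΩ pipette in at about 150 mbar, and search at 15 mbar and 2 µm per second. Halt when consecutive steps bring resistance 8–10% above baseline, and release the pressure without sucking. Listen for 1–2 minutes. Test quiet cells with single 2–5 ms pulses of 10–200 nA, and leave any that never fire. For the rest, begin near −12 V, using 0.5–2 ms pulses at 50 Hz for about a second. Perfuse 4–7 days later.

This advice rests on limited work in mouse cortex, so examine two rats first, including sites given a proven reporter plasmid, before judging your construct.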